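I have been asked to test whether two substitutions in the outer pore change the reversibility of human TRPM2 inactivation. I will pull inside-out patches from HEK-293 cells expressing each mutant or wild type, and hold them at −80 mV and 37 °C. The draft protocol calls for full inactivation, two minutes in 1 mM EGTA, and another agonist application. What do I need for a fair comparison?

My baseline needs attention first. Wild type won't recover in that EGTA, but I can't conclude that it is incapable of recovery. Ligand-free, Mg²⁺-free 10 mM CDTA can bring part of its current back. That rests on very little, so I need to see it on my own rig, and I can't assume it for mutants.

EGTA leaves about 1 nM Ca²⁺, which is probably too much to unload the inactivated channel. A mutant recovering in EGTA might therefore just hold Ca²⁺ more loosely.

For each construct, I'll inactivate separate patches with about 110 µM Ca²⁺ and 32 µM ADP ribose. Each gets two ligand-free, Mg²⁺-free minutes in EGTA, plain CDTA, or CDTA loaded to about 1 nM free Ca²⁺, followed by one short test. I'll analyze second decays separately, as they appear to be much faster.

If EGTA suffices, I'll drop CDTA. If loaded CDTA succeeds where EGTA fails, I'll suspect another chelator effect. If only plain CDTA succeeds, I'll keep it and work on the assumption of Ca²⁺ trapping.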